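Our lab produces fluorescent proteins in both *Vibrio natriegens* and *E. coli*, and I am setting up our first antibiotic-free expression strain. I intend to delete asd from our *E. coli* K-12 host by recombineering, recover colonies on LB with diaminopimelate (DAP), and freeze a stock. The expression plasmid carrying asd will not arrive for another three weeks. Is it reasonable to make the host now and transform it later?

An asd mutant can live without a complementing gene as long as it can use DAP from the medium. That rescue appears to fail in *V. natriegens*, where the plasmid should go in before the last chromosomal copy comes out. Your host is *E. coli* K-12, in which DAP rescue is well established, so go ahead now.

Include DAP during recovery, plating and all later growth. Confirm the deletion by PCR and by failure to grow without DAP, then freeze your stock. When the plasmid arrives, transform and select on unsupplemented LB.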